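Plate feeding assays are meant to show whether bacteria need a receptor to take iron from transferrin. With too little iron chelator in the agar, receptor mutants grow anyway, probably because another transporter captures iron that the protein sheds.

Calcium imaging is often meant to report neuronal firing. Yet fly memory neurons expressing the channel NaChBac can show normal axonal signals with hardly any spikes, probably because slow depolarisations admit calcium. In each case, the signal outlives the process it supposedly measures.

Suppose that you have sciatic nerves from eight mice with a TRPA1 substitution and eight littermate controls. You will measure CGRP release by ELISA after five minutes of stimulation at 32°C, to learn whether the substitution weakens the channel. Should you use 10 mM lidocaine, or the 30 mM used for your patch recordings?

Ask whether the endpoint can be reached without the part under test. If it can, that part's importance will be underestimated.

| Case | Tested | Measured | Alternative |
|---|---|---|---|
| Bacteria | Receptor | Growth | Probably shed iron |
| Fly | Spiking | Calcium | Probably slow depolarisation |
| Nerve | TRPA1 | CGRP | Channel-independent release |

The nerve's alternative, partly fed by internal calcium stores, appears at 30 mM. Wild-type release also falls there, for unknown reasons, so a crippled mutant could seem healthy.

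Whereas the plates need more chelator, the nerves need less stimulus. Choose 10 mM, where losing either TRPA1 or TRPV1 removes over 90% of release. Dissolve lidocaine hydrochloride monohydrate at 2.89 mg/mL in synthetic interstitial fluid, confirm pH 7.4, stimulate each nerve once and subtract the preceding baseline.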